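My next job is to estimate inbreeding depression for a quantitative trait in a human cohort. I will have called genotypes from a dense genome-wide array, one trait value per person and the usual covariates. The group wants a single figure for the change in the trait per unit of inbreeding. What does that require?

Most people would reach for F_UNI, since it needs no tuning. But it counts scattered homozygosity carrying little signal, leaving roughly var(F_ROH)/var(F_UNI) of the slope from F_ROH, the genomic proportion in homozygous runs exceeding 1.5 Mb. Twice the variance would cost me about half the slope, and outbred cohorts lose most.

Since labs report differing results, I'll fit the measures singly and together with matching covariates, checking that scaling and whether F_UNI adds much. Barring a clear contradiction, my headline figure will come from F_ROH.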